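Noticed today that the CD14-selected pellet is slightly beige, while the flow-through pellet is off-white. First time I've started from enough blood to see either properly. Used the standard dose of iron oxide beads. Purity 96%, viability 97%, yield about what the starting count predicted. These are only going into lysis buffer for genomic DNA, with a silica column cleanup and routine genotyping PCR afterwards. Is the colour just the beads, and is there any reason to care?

Yes, that's almost certainly the beads, and there's no reason to care. Iron oxide is brown, and the selected cells carry nearly all the bound beads, so a tint shows once the pellet is big enough. Your purity, viability and yield all say the selection worked.

Go ahead and lyse as usual. The silica cleanup should leave you with DNA that's fine for genotyping, with no bead removal step needed.

Since this prep is bigger than usual, just check your cell number against the column's limit, commonly about five million cells for a mini kit, and split the lysate if necessary.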